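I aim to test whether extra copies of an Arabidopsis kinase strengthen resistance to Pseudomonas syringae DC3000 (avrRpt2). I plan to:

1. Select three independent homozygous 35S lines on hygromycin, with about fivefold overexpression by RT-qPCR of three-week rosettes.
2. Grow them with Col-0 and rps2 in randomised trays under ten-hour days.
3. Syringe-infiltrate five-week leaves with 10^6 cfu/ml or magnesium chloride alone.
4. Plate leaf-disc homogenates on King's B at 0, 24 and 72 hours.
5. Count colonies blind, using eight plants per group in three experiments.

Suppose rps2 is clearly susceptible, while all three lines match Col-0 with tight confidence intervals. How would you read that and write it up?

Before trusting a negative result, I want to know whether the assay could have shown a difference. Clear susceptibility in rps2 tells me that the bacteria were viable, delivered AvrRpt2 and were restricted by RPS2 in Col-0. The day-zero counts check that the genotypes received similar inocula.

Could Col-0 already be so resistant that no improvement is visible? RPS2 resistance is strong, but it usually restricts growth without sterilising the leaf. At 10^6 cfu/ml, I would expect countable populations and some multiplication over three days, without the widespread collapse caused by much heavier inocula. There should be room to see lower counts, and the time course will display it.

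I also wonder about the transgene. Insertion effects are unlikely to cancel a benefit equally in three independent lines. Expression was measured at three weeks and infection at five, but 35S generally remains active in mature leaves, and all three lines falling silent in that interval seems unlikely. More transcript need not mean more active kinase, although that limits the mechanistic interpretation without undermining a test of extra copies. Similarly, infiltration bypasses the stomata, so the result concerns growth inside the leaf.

But did the lines have more kinase than Col-0 while the bacteria were growing? The fivefold figure is a ratio from uninfected plants, and infection could move either side of it. Defence kinases are often induced. If the native gene supplies one unit and the transgene four, a twentyfold induction would leave 24 against 20. The 35S construct also depends on host transcription and protein turnover, which infection disturbs. Its output may fall, hold or rise, and results differ between labs, so it needs measuring here. Either effect could act on all three lines alike.

I would withhold the conclusion and measure total kinase transcript, and ideally protein, in infected and mock leaves of each line and Col-0 at 0, 24 and 72 hours. If the lines still exceed infected Col-0, I would report no detectable benefit of overexpression under these conditions, with the intervals. If the excess disappears, I would write only that these lines behaved like Col-0, leaving the hypothesis open.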